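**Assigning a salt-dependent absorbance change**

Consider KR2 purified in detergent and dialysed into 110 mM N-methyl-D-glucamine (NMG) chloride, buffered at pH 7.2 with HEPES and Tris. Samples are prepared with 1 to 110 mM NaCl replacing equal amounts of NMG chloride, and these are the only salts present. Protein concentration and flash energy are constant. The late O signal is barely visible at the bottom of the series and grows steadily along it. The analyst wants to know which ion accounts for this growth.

Plot the O amplitude against sodium concentration and assign the increase to sodium. The straightforward reading is correct for this series.

Such an assignment becomes doubtful when potassium serves as the replacement salt. KR2 pumps potassium weakly, and around 100 mM can produce a small O signal that is easily credited to residual sodium. Here the balancing cation is NMG, which is bulky and not transported, and the samples contain no potassium. Ionic strength and pH are also constant. There is no potassium contribution to subtract, and no further replacement buffer is needed.

Carry out the analysis in the ordinary way.

1. Subtract the pre-flash absorbance from each trace, and average the repeats for each sample.
2. Read the late peak at the same red wavelength throughout, such as 600 nm. Exclude the earliest part of the trace, where the flash artefact and an earlier red-shifted intermediate can contribute.
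3. Plot these amplitudes with their uncertainties against the total sodium concentration. Retain the lowest point even if it is indistinguishable from zero.
4. If the curve approaches a plateau, summarise it with S = S₀ + ΔS[Na⁺]/(C + [Na⁺]), where S₀ is the baseline, ΔS is the maximum increase and C is the concentration giving half that increase. Otherwise, report the trend without a half-saturation value.
5. Inspect the residuals, and state the pH, detergent and replacement cation with the result.

The conclusion is that sodium causes the growth of the O signal under these conditions. This answers the spectroscopic question in full. Pumping rates, or the identity of any ion moved when O is faint, are separate questions that require electrical measurements.

Results on KR2's ion dependence are not uniform across laboratories, so check that the curve reproduces with a second preparation of your own protein.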